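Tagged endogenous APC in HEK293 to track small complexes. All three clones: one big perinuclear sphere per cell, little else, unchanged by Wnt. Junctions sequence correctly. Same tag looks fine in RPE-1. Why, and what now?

My best bet is that APC is trapped in the adenoviral E1B-55K body. HEK293 cells express this protein, which gathers endogenous APC, AXIN1, DVL2 and tankyrase into a perinuclear aggregate that persists with Wnt. RPE-1 cells lack it. Its prominence may vary between cultures, and position alone doesn't identify it, so check yours.

1. Stain tagged and parental cells for APC and E1B-55K (p53 is a handy proxy). Overlap or an E1B-55K shell in both means the sphere predates your tag. Confirm that two independent E1B-55K siRNAs disperse it in most cells by 72 hours.
2. Include pericentrin, since centrosomal APC is the next possibility. Use z-stacks, as the two structures can be adjacent.
3. If APC accumulates only in tagged cells, try a strictly monomeric tag or the other terminus.

If it is the E1B body, track complexes in RPE-1 after confirming that Wnt3a stabilizes β-catenin there. More clones or 293T won't help, and masking the sphere won't restore the depleted cytoplasmic pool.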